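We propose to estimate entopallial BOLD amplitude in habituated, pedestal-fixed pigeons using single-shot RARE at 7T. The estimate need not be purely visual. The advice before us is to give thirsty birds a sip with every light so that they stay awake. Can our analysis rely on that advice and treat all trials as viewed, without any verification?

No. We will rely on drinking having little effect on head movement or temporal signal-to-noise, which is established for this preparation. We will not assume that it sustains wakefulness. Unrewarded pigeons can look drowsy, but how often, and whether water helps, remain unsettled.

Eye footage from light-only runs will therefore precede any deprivation. Open eyes and steady responses will mean analyzing unrewarded trials. Apparent dozing will trigger ethically approved overnight water withdrawal and 0.2 ml per stimulus. After verifying open eyes, we will model those trials with one regressor and report its amplitude as light plus water.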